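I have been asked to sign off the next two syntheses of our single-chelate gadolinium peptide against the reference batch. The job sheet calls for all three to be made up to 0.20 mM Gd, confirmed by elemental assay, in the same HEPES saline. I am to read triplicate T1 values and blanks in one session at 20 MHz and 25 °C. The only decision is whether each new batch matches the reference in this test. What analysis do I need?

Most people would simply subtract the blank rate and divide by concentration, and here that is right. I would worry if I were fitting across a broad range or predicting dilute behaviour from concentrated samples, since a labelled peptide's r1 can vary with concentration. But every tube holds the same probe at a confirmed 0.20 mM in identical conditions, so that variation cannot favour one batch.

I will use r1 = [1/T1(batch) − 1/T1(blank)]/0.20, with T1 in seconds, and pass each batch that matches the reference within measurement uncertainty.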